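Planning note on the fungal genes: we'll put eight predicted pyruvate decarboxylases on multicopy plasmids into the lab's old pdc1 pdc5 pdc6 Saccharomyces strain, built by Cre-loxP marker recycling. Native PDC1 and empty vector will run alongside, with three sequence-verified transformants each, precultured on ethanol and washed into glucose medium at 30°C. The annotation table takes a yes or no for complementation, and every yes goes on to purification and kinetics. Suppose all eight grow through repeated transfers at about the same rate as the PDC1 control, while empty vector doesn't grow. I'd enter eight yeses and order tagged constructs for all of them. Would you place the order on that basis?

A yes is supposed to mean that the gene supplies pyruvate decarboxylase activity, and the observation is sustained growth on glucose. I want to know whether this strain could produce that result some other way.

Carried-over ethanol or stored reserves could support a few divisions, but washing and repeated transfers exhaust them, and the empty vector had the same preculture. An old strain might have picked up a suppressor, such as a change in MTH1 that permits glucose growth without the enzyme. If that were in the stock, though, the empty vector should grow too. Fresh suppressors would have to appear across three transformants for each of eight genes, spare the controls and match the PDC1 growth rate, which I find very implausible.

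Cre-loxP recycling can leave rearrangements, and an old construction might retain some native PDC sequence. But every transformant shares that background, and the two controls show that it fails on glucose and can be rescued. Sequence verification makes a mix-up with the PDC1 plasmid unlikely.

Could the proteins rescue through different chemistry? They would need to supply cytosolic two-carbon units and relieve the redox problem on glucose well enough to keep pace with PDC1. For predicted members of this enzyme family, making acetaldehyde from pyruvate is by far the simplest explanation. Some might prefer another keto acid, but that is compatible with complementation and is a matter for the kinetics.

Eight similar growth rates don't make me suspicious either. Multicopy expression can provide enough activity that something else limits growth, hiding real differences between enzymes, and the table makes no claim about their relative efficiency.

I'd be confident entering eight yeses, and I would order all eight tagged constructs.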